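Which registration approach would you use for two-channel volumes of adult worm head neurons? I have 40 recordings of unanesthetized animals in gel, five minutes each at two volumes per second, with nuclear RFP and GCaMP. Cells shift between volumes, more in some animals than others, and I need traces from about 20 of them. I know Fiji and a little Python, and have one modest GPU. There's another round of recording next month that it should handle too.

I'd track the RFP nuclei with TrackMate in Fiji, since heads deform too much for rigid registration alone. Remove bulk motion with Correct 3D Drift on RFP, applying it to both channels. Start with the LoG detector at 2.5 to 3 µm diameter, LAP linking at 3 µm, and two-frame gap closing. Proofread your 20 cells, then calculate background-subtracted GCaMP/RFP ratios.

Test your best and worst recordings before scripting all 40. If identities swap, add elastix B-spline registration on RFP before tracking. For larger deformations, try 3DeeCellTracker, which was developed for this kind of data and can use your GPU, but needs more setup.

Flag volumes with duplicated or smeared nuclei as missing. If they're common, improve restraint or shorten the stacks before next month. Adults can crawl in Pluronic, so if that's your gel, try flattening them to about half their diameter with 30 µm spacer beads. Results vary and the nose stays mobile, so check motion and neuronal activity in a few animals first.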